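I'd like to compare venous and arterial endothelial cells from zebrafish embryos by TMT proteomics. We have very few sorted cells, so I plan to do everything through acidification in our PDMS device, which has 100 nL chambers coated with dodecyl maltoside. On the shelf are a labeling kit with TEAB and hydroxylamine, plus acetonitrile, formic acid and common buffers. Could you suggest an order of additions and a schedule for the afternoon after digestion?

Set aside about three hours, and make up 200 mM Tris to use in place of the kit's hydroxylamine. That reagent is fine in tubes, but following it with formic acid in PDMS makes bubbles and turns channels dark. Bubbles can push your scarce sample out of place or block its exit. This is known for one device design, and yours shouldn't be presumed immune.

- At 1:00, start TMT labeling in 100 mM TEAB with 10% acetonitrile.
- At 2:00, deliver 20 nL of the Tris solution per chamber. Its primary amine reacts with the unused label.
- At 3:00, bring the contents to 5% formic acid using a 10% solution, and warm to 40 °C.
- At 3:55, stop heating and collect.

You can still use the kit's TEAB, because with Tris as the quencher, acidifying that buffer doesn't bring on the bubbling or darkening. Ignore the kit's short quench time, though. Liquids can mix slowly in these chambers, so reserve the whole of 2:00 to 3:00 for Tris.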